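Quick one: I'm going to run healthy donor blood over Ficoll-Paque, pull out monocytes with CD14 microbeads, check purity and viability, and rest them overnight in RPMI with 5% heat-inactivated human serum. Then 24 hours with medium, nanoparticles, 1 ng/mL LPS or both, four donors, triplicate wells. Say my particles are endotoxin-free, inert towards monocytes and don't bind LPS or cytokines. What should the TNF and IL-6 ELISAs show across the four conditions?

You should see two low conditions and two high ones. Medium and nanoparticles alone should give similar TNF and IL-6, near or below the detection limit or at a low baseline. LPS should raise both strongly, and LPS plus particles should match LPS alone within assay variation.

As a rough guide, expect hundreds to a few thousand pg/mL of TNF after LPS, and several to tens of ng/mL of IL-6, depending on cell density. TNF peaks early and may be past its maximum at 24 hours, but should still be clearly elevated. You will probably need to dilute the stimulated supernatants, especially for IL-6.

Since CD14 helps deliver LPS to TLR4, you might wonder whether the beads pre-activate the cells or blunt that response. To matter, they would have to drive sustained cytokine release or largely block LPS sensing. CD14 has no signalling tail of its own, bead-selected monocytes routinely respond well to LPS, and yours get an overnight rest, with serum supplying LPS-binding protein and soluble CD14. All four conditions also come from the same preparation, so any small shift is shared and won't create a particle effect.

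Donors may differ severalfold in their LPS response, so average the triplicates and compare conditions within each donor, with n = 4. The ratio of LPS plus particles to LPS alone should sit near one for both cytokines.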